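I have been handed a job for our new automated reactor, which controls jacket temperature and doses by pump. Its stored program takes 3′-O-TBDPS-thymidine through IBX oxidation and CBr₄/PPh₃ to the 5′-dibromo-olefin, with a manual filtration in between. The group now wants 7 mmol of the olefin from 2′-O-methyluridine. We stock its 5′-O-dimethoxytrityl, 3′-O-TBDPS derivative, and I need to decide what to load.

My first thought is to detritylate and reuse the program, but this uridine is liable to end up as polar material that neither heat nor time converts. Its 2′-substituent may pucker the sugar so that the uracil reaches the aldehyde. That mechanism is unproven, but I cannot expect precise dosing to fix a substrate problem. I need a benzoyl on N3.

I will install it while the trityl still masks the hydroxyl, using benzoyl chloride (1.5 equivalents) and diisopropylethylamine (1.8) in pyridine for 3–4 hours at room temperature. After workup, I will detritylate for an hour with 3% trichloroacetic acid and triethylsilane (3 equivalents) in dichloromethane, wash with bicarbonate and chromatograph. The alcohol goes into the reactor only when NMR shows no imide NH and a benzoyl carbonyl near 168–170 ppm.

I expect to lose about half across oxidation and olefination, leaving roughly 35% overall. I therefore need 7/0.35 = 20 mmol of stock, plus enough for a pilot. If that pilot turns mostly polar, I will check whether the benzoyl survived before changing any settings.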